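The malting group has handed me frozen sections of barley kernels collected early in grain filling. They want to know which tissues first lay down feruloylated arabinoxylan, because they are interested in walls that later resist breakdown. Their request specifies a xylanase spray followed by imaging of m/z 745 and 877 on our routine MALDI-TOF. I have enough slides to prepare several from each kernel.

Each image will collect everything near its mass, including the M+2 isotopes of acetylated fragments at 743 and 875. In young wheat, those isotopes swamp the faint ferulate signal. I cannot assume barley matches, so I will look for 42 Da ladders after xylanase alone. If they appear, I will digest neighboring sections with xylanase plus an acetylxylan esterase that spares ferulate, raising the dose until the ladders go. Only signal that survives at 745 and 877 after 743 and 875 vanish goes to the maltsters as ferulate.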